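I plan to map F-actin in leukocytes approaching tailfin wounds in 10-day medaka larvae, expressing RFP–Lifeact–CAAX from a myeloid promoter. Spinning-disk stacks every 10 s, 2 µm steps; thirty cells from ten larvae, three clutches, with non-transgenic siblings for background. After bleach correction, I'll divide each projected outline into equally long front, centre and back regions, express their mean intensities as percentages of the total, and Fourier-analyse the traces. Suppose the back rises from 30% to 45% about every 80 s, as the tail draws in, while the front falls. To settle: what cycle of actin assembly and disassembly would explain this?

The first question is what makes this probe bright. Lifeact binds F-actin, but the CAAX motif anchors it to membrane, so its intensity also depends on how much membrane lies under each projected pixel. As a tail draws in, it rounds up and wrinkles, stacking membrane into a smaller outline. Projected 2 µm steps will not resolve those folds.

Could that be large enough? Going from 30% to 45% means the back brightens about 1.9-fold relative to the rest of the cell. Folding and thickening could plausibly supply that, and they would do so exactly at retraction. The falling front is no independent evidence, because the percentages must sum to 100. Fourier analysis would find the same 80 s period for a shape cycle as for an actin cycle, and neither bleach correction nor non-transgenic siblings can separate them.

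Rear actomyosin contraction is real in leukocytes, so actin may contribute. To find out, co-express GFP–CAAX and calculate the red-to-green ratio in three dimensions, then confirm with unanchored Lifeact against a cytoplasmic volume marker. A rear signal that still oscillates after these corrections would support F-actin enrichment, although distinguishing assembly from rearward flow would need photoactivation or photobleaching of labelled actin.

No assembly and disassembly cycle can be inferred from these traces. They show rear probe accumulation about every 80 s, which tail retraction and membrane folding alone could produce.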